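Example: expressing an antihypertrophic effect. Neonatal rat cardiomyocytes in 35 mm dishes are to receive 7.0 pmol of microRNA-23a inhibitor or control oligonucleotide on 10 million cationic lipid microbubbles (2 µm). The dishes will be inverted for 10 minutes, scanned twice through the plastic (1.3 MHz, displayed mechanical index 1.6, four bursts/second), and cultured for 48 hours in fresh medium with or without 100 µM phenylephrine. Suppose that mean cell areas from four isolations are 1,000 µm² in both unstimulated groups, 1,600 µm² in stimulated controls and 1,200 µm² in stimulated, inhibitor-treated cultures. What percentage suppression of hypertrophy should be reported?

I first need to separate hypertrophy from the area the cells would have had anyway. Phenylephrine adds 600 µm² to the controls, taking them from 1,000 to 1,600 µm², but adds only 200 µm² to the inhibitor-treated cells. Before turning that into a percentage, I want to check whether the delivery method could distort the comparison.

A displayed mechanical index of 1.6 is enough to collapse microbubbles, and inverting a filled dish floats them against the cells, so I would expect some injury or detachment. Could I be looking at damaged cells or a selected population of small survivors? To explain a 400 µm² difference, the damage would have to be substantial and specific to the inhibitor. The controls receive the same bubbles and ultrasound, and the two unstimulated groups have identical areas, so I think that is unlikely.

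I also wonder about uneven delivery, since the plastic alters the acoustic field and some cells will probably receive little oligonucleotide. That would dilute a real effect in the culture average, but would not create one. It means my figure describes the treatment as delivered, and may understate the response of successfully loaded cells. It doesn't change the calculation.

I would therefore report about 67% suppression of the phenylephrine-induced increase in cell area, calculated as 100 × (600 − 200)/600. Because the baselines match, using fold changes gives the same result, with a 60% increase reduced to a 20% increase. The fall from 1,600 to 1,200 µm² is a 25% reduction in total cell area, but that denominator includes the normal baseline size, so I would not call it the suppression of hypertrophy.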